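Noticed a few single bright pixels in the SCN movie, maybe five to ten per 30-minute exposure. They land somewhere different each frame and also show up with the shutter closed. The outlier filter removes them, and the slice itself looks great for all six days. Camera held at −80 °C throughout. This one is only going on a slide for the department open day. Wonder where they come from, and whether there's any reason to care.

Those are almost certainly cosmic ray hits, plus a little local background radioactivity. The particles deposit charge directly in the sensor, which is why I see them with the shutter closed. Hot pixels would stay in the same place.

No reason for me to care. Five to ten in half an hour is unremarkable, and cooling doesn't prevent them, so the camera is fine.

I'll keep the raw stack and use the filtered version for the slide, setting one brightness range after filtering so the movie doesn't flicker. Six days is about 288 frames, which makes a 12-second loop at 24 frames per second. I might show one raw frame too, since visitors may enjoy hearing that the microscope doubles as a particle detector.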